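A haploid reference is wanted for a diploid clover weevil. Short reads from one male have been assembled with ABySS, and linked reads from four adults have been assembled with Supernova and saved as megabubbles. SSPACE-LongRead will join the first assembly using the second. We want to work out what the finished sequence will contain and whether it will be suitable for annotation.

The telling detail is the megabubbles export, which represents each phased locus by both alleles.

Suppose the contigs contain N genes once each. Let f be the fraction represented twice in the guide, and t the chance that scaffolding installs the additional allele. The result then holds about N(1 + ft) genes, with a fraction ft duplicated. Perfectly clean contigs therefore offer no protection. When f and t are high, many or most complete BUSCOs become false pairs.

A scaffolder that neither imports nor repeats sequence has t = 0, but t is poorly characterized across tools, so compare BUSCO before and after. The direct remedy is to reduce f. Sequence one weevil, export as pseudohap2, and guide with one pseudo-haplotype.

Divergent alleles may still assemble separately, leaving f above zero. Each such pair repeats its genes, shares one locus's reads and adds length. Three checks follow: duplicated BUSCOs, half-depth regions, and length above that individual's k-mer estimate. If they reveal haplotigs, run Purge Haplotigs and retest before using the guide.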